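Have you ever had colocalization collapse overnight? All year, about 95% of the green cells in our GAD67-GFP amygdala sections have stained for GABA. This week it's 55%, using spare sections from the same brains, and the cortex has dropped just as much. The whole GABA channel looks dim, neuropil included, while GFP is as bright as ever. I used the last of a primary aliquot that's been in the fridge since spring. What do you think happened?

Your primary aliquot has most likely gone off. Dim neuropil and an equal drop in cortex, in brains that previously stained well, point to weaker detection, with the lightly stained somata falling below threshold. Bright GFP is reassuring about the tissue but says little about the GABA stain.

The next possibility is a deteriorating secondary or a changed buffer, particularly the Triton concentration. After that come altered imaging settings or a weak laser, and then loss of antigenicity if the spare sections have spent months in PBS.

First, reimage an old, good slide with your usual settings. If it still looks right, the microscope is fine. Then stain adjacent sections with a fresh primary aliquot at your usual dilution, using the current secondary on one and fresh secondary and buffers on the other. If both recover, it was the primary, and if only the second does, it was the secondary or buffers. If neither does, check that the primary lot is unchanged and try sections kept in cryoprotectant or from a freshly perfused brain, fixed as before.

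Leave this run out of your counts and restain, since lowering the threshold won't make it comparable. For future runs, freeze single-use aliquots if the datasheet allows, and check cortical neuropil brightness before you start counting.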